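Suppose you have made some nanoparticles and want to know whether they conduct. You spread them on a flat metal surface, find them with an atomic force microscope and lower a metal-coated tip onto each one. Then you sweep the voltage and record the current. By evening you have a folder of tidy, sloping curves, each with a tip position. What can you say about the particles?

Each curve records all the current passing between tip and metal, whatever route it takes. Tunnelling dies out within a nanometre or two, so you may want to credit anything further to the particle. But leakage, whose mechanism is uncertain, can mimic conduction up to roughly 20 nm. Experience varies between labs, and some instruments go quiet at just a few nanometres. You have to find out what yours does.

Take a known insulator, such as vaterite, and a known conductor, such as gold, in sizes covering your sample's heights. Vacuum-dry everything overnight and measure dry, with matching substrate, tip type and settings. For each sweep, subtract the substrate's z position from the tip's z position in contact. Never use the diameter, which can greatly exceed that gap.

Now plot the slope near zero bias against this height. Where does the insulator sink into the noise while the conductor stays high? That is your cutoff, and you interpret only points above it. Below it, current establishes neither conduction nor insulation.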